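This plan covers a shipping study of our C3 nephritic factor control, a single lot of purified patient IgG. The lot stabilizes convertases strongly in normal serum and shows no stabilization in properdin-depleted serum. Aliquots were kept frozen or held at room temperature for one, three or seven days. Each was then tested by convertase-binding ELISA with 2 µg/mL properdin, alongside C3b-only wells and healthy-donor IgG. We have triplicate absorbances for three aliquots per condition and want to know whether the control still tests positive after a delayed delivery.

A positive ELISA at one properdin concentration misleads when it is used to subtype an uncharacterized antibody. An antibody whose stabilizing activity is inhibited by properdin can remain above cutoff and be mistaken for an independent one. This lot, however, has already been tested functionally with and without properdin and is properdin-dependent. The ELISA is only being asked whether its binding survives storage, so ordinary scoring at the routine concentration is appropriate.

First, check each plate. The continuously frozen control must fall within its established range, and healthy-donor IgG must read negative. Repeat any plate that fails, because poor convertase assembly could resemble antibody deterioration.

Second, average the triplicates for each aliquot and subtract that aliquot's mean C3b-only absorbance. This removes signal that does not require the assembled convertase. Apply the laboratory's existing limit for disagreement between wells.

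Third, score each corrected value against the established cutoff for this ELISA, using the same IgG concentration for which that cutoff was set.

Fourth, calculate retained binding as 100 × corrected signal of the stored aliquot/mean corrected signal of the frozen aliquots on the same plate. This shows whether a control that still passes is drifting toward failure.

Fifth, plot retained binding against days at room temperature, showing every aliquot and the mean. Aliquots are the replicates, since repeated wells describe only measurement variation.

Finally, report the longest tested delay at which all aliquots remain positive and within the control's acceptance range, provided that all shorter delays also pass. Do not extrapolate beyond seven days or to warmer conditions. The conclusion will state whether the lot remains suitable as a positive control for this ELISA, and it requires no additional properdin conditions.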